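When does a small difference between two samples conceal a large one? A yeast transport mutant can fill its peroxisomes with protein as well as normal cells do, because the carrier Pex7 is present in great excess. Cut the carrier about tenfold in both strains, and only the mutant fails.

Prostate cancer cells under androgen receptor blockade assemble stress granules, aggregates of RNA and protein, late if the receptor has been knocked down. Intense stress hides the lag, probably by making the receptor's support unnecessary. In each case, generous conditions push both samples to the top of the assay's range.

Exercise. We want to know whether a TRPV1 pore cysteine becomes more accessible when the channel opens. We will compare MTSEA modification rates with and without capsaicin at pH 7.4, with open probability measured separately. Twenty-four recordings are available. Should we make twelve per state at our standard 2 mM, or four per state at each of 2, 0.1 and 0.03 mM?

Solution. The first option compares two conditions at one strong input. Near a ceiling, a measurement reports whatever imposes that ceiling, and replication cannot recover the hidden difference. The reagent is our excess carrier or intense stress, and the two channel states are our samples.

If both states approach a similar limit, a gated site could appear equally accessible in each. Unlike the paired samples above, however, the states may have quite different limits, so the ratio could also be exaggerated.

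Modification at one site in closed TRPV1 is nearly saturated at 2 mM, probably because a slow conformational change governs exposure. Tenfold less active reagent slows it only about twofold, and more reactive thiolate need not speed it up.

Take the second option. For each state, plot the time constant against inverse concentration with a free intercept, which estimates the minimum time constant. Any later test of which MTSEA form is active will need these dilutions at a second pH too. For accessibility, confirm that both rates respond to dilution and that their ratio holds between the lower doses, diluting further if necessary. Then compare that ratio with the change in open probability.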